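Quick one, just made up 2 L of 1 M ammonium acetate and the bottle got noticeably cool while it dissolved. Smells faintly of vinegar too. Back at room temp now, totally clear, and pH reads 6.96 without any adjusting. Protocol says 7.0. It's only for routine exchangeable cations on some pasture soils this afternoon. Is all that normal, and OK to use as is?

Yes, that's all normal, and it's fine to use as is. A little cooling while you make it up is no concern, and ammonium acetate normally smells faintly of vinegar. A pH of 6.96 is well within the usual tolerance of 0.05 to 0.1 around 7.0, so adjusting it would make no difference to your cations.

If you made it to volume while it was cool, there's no need to correct for that either. Keep it capped, run your usual reagent blank, and go ahead this afternoon.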